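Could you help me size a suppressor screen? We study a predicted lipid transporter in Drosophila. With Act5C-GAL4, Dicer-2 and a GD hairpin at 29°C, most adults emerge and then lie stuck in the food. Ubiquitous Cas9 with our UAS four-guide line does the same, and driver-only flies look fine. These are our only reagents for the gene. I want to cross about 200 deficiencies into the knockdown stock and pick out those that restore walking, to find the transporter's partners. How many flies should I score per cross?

Hold the deficiency crosses until you have scored a germline null. Many unrelated insults leave flies stuck in food, especially under boosted RNAi, so your reagents could agree through separate artifacts. You might spend months mapping suppressors of hairpin toxicity.

Cross your guide line to nos-GAL4 with UAS-Cas9 and screen progeny from a few dozen founders. Sequence two independent frameshifting deletions that remove essential coding sequence, and check whether the transporter lies inside another gene that cutting could disturb.

Raise trans-heterozygotes and controls at 29°C. Invert the vials before eclosion so that immobile adults can be counted, and compare genotype numbers with Mendelian expectations.

If the nulls cannot walk, confirm with a rescue transgene and size the screen from their penetrance. If they walk normally, run each reagent in null and wild-type backgrounds. Protection of the nulls is what genetic compensation predicts. Immobility that persists without a functional transporter is an artifact of that reagent, and screening against it would not be a route to the transporter's partners.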